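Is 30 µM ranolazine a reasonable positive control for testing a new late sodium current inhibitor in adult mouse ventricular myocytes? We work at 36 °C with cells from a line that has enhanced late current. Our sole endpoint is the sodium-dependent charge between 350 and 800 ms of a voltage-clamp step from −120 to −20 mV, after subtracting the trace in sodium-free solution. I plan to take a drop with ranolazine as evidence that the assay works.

Yes, go ahead. Ranolazine becomes a misleading control in mouse myocytes when the endpoint is action potential shortening, because at 30 µM it prolongs APD90, presumably through effects on other currents. You are holding the voltage fixed and measuring the sodium-dependent current itself, which ranolazine does inhibit.

Divide the integrated charge by cell capacitance, compare each cell before and during the drug, and include time-matched vehicle recordings to allow for rundown. A reduction beyond that seen with vehicle means what you think it does: your assay detects late sodium current block.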